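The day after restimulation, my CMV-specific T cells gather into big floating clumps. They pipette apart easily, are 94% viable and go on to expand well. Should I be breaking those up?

No, leave them alone. Big floating clumps the day after restimulation are what well-activated T cells look like. Activation makes them stick to each other and to the presenting cells through LFA-1 and ICAM-1, and that close contact helps them share IL-2 and costimulation. With easy dispersal, 94% viability and good expansion, there is nothing to fix.

I would handle them like this:

- Leave them undisturbed for the first two or three days. If they need feeding, add medium down the side of the well or exchange half from the top.
- Resuspend gently when you need to count, split or stain. Five to ten strokes with a P1000 or serological pipette is usually enough, and sampling straight away keeps the count accurate.
- Once they are growing, keep them at roughly 0.5 to 2 million cells per mL in ordinary plates or flasks, with fresh medium and your usual cytokines every two or three days. Feed or split sooner if the medium turns yellow.
- For flow cytometry, use buffer containing 2 mM EDTA, filter before acquisition and gate on singlets.

The clusters usually shrink over the following week or so as the cells return to rest. This is a handy guide to timing, since smaller, rounder, mostly single cells, typically at days 10 to 14, give lower background in functional assays and tolerate the next restimulation better. A quick photograph on day one of each round also gives you a reference for spotting a weak stimulation early.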